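A microbiologist naturally assumes that less β-galactosidase activity means a quieter promoter. Under oxidants, however, this reporter enzyme can understate induction, probably because they damage it or hinder its production. A strong inducer may rank as weak.

Likewise, bright calcein staining in gut organoids is taken to mean weak dye export. Yet microbial colonization can brighten them, possibly by inducing the enzymes that make the dye fluorescent. In each case, the condition tested seems to act on the measuring tool.

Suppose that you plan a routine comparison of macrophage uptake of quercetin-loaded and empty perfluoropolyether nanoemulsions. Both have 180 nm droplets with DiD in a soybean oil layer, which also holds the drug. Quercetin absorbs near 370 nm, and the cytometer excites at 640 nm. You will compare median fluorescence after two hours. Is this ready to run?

One arm packs an extra compound beside the label, and such neighbours can change a label's output. Quercetin corresponds to the oxidant or microbes, and DiD to the reporter. Any dimming would be scored as reduced uptake. Unlike those biological effects, this one can be sought in the emulsion itself.

Distant spectra don't guarantee compatibility. In crown ether/olive oil droplets, curcumin lowers DiD fluorescence for unknown reasons, while barely affecting the closely related DiR. For quercetin this is only a suspicion, so check first.

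1. Prepare loaded and empty emulsions with each dye, matching oil, cosolvent and processing.
2. Resuspend, and read triplicate twofold dilutions, from neat to 1:16, at fixed gain.
3. Subtract blanks and divide loaded by empty.
4. Choose a dye whose ratio is 1 within batch variation, or calibrate each formulation separately.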